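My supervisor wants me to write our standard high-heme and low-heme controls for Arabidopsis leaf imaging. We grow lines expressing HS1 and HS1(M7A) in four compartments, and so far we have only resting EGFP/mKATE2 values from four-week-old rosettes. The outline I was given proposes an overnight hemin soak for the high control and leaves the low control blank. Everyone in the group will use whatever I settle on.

A shared control has to change heme inside cells dependably, and I doubt the soak will. In N. benthamiana discs, surfactant-free hemin can fail to register even in the cytosol. Weak uptake is the suspected explanation. If our leaves behave similarly, people will blame healthy sensors. Both controls should therefore act on the plant's own production.

First, I'll specify one rosette age and leaf position, because young tissue has a larger labile pool, most noticeably in plastids.

For the high control, I'll feed the heme precursor 5-aminolevulinic acid (ALA). The pilot will use 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, with plates wrapped in foil for about 24 hours. For the low control, I'll cut off the ALA supply with 0, 125, 250 and 500 µM gabaculine for 24 hours, adding stronger doses if needed.

Next comes analysis. Each region's value is its summed EGFP intensity divided by its summed mKATE2 intensity, compared with mock leaves carrying that sensor in that compartment. Heme quenches the green signal, so ALA should push values down and gabaculine should push them up. I expect this in cytosol, plastids and mitochondria. Nuclei move too little to serve as a benchmark.

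Then I'll adopt the doses and variant giving clear changes in both directions, provided that bright and dim cells share a resting ratio. The protocol will explain that readings are relative and that total extractable heme need not follow them.

Finally, I can't assume hemin fails in Arabidopsis, since the evidence is narrow and other labs' findings vary. I'll test it against its vehicle on the ALA plate. It earns a place in the protocol only if it reproducibly lowers the cytosolic ratio.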